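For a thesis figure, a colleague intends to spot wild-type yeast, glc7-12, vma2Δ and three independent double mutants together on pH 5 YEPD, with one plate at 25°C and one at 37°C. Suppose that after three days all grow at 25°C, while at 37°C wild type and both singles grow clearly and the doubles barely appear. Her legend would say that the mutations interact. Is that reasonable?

Compare the doubles with both single mutants on the 37°C plate. Poor growth would say little about an interaction if glc7-12 alone also failed there, or if it had been left off and its behavior assumed. Here both singles grow beside the doubles, as expected given that pH 5 medium suppresses the temperature sensitivity of glc7-12. Ordinary heat sensitivity therefore cannot explain the defect, and agreement among independent isolates argues against a stray mutation. With that outcome, she should report the genetic interaction and keep her legend.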